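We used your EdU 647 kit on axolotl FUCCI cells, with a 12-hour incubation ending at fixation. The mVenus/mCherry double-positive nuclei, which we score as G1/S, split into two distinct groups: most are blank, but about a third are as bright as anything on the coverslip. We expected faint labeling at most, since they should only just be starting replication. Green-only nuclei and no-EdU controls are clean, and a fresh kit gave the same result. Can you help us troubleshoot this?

The kit appears to be working, and the bright nuclei are most likely in G2/M. The axolotl Cdt1 reporter can build up again after S phase while the Geminin reporter is still present, so cells can be double positive twice per cycle. Those that were replicating during your 12-hour incubation and then entered G2 would be strongly labeled, while those just reaching G1/S would be blank. Your clean green-only nuclei fit this too, as they suggest labeled cells have not yet had time to divide.

This second window may not occur in every line or culture, so confirm it in yours. The main alternative is that mVenus lingers into S phase, letting early S cells accumulate plenty of EdU, although that would more likely give a continuous range of intensities. We suggest these checks, in order:

1. Measure integrated DAPI or Hoechst intensity on your existing coverslips, using unsaturated images of whole nuclei and green-only cells as the 2N reference. Bright double positives near 4N are in G2/M, whereas values a little above 2N indicate early S. Check for touching nuclei segmented as one.
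2. Repeat with 10 µM EdU for 30 to 60 minutes immediately before fixation. G2 cells should now be blank, so the bright group should largely disappear, while early S cells would still label. Red-only nuclei provide your positive control.
3. Stain for phospho-histone H3 after the click reaction, using a spare channel or a parallel coverslip. Positive double-color cells are in late G2 or mitosis, although a negative result does not exclude earlier G2.
4. If the results remain unclear, follow live cells. G1/S cells go from green to double positive to red, while G2 cells go from red to double positive and then divide.

For routine scoring, keep your long incubation, since a short pulse leaves both groups blank. Call unlabeled double positives G1/S and labeled ones G2/M, with DNA content as a cross-check. Lengthen the incubation if mitoses are unlabeled, and shorten it if many green-only nuclei become labeled. Revisit earlier G1/S counts, since about a third of those cells may have been in G2/M under these conditions. Copper in the click reaction can dim fluorescent proteins, so if calls are borderline, image the reporters beforehand or recover them with anti-GFP and anti-RFP antibodies afterward.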